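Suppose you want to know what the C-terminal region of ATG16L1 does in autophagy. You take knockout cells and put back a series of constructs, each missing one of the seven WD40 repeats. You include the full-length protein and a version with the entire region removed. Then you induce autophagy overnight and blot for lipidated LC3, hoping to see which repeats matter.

Expect a puzzle: every repeat looks essential, yet the domain looks dispensable. Both readings can mislead you.

The repeats build one closed propeller. Take out any one, and the remnant can disable the rest of the protein, even stopping FIP200 from binding its surviving site. So when the smaller deletion does more damage, suspect interference before giving that repeat a job.

Now, why did removing everything look harmless? You waited overnight, and cells running several hours late had time to catch up. Use stable lines with equal expression, and harvest at 0, 1, 3, 6 and 12 hours, adding 24 for Torin1. At each point, normalize LC3-II to loading and subtract the value without bafilomycin from the value with it. Then compare long-lived protein breakdown directly between unstimulated lines, because a mutant that responds to a drug may still resemble the knockout at rest.

This picture has limited support, and some groups find little cost to removing the domain. Run those checks before assuming it describes your cells.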